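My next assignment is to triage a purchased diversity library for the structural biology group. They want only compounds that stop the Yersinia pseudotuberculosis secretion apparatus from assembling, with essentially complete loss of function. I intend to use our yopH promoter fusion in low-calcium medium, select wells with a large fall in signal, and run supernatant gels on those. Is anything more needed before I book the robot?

Running gels only on reporter hits is a bad bargain when partial inhibitors matter. Secretion can be down by a third to a half with the yopH signal looking normal, and such compounds never reach a gel. Does that touch anything this group wants?

Their request is for near-total blocks of assembly. The reporter is thought to respond through feedback from secretion to transcription, and its misses might reflect either the strength of the block or the step affected. I don't have to settle that. If the feedback needs a loss of roughly 70% or more, a cell with no working apparatus clears the bar. If the step is what counts, assembly is one whose failure lowers the signal. Their compounds show up on either account.

So the reporter is a sound first pass. I'll include solvent wells and a strong inhibitor control, and read density to flag growth problems. Gels will confirm lost secretion, and the structural group can then examine assembly itself. I'm booking the robot.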